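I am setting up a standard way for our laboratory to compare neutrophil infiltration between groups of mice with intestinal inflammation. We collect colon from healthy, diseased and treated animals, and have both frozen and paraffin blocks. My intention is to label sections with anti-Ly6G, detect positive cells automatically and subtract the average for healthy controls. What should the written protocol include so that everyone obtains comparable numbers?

Your protocol most needs a different definition of a neutrophil: a cell that carries an independent neutrophil marker and lacks an epithelial one. Ly6G is strongly expressed by normal distal colonocytes in mice, with little or none in proximal epithelium, so your software would count the gut lining as infiltrate. That population may grow with inflammation or vanish with ulceration, which makes the healthy average an unreliable correction. Antibody controls and stricter cut-offs cannot remove true expression.

Write in these steps.

1. Combine neutrophil elastase with DAPI and either E-cadherin or EpCAM. Myeloperoxidase is an alternative, though it also labels some monocytes. Avoid depending on lipocalin-2 or S100A8 alone, as inflamed epithelium can make both.
2. Validate the staining on inflamed colon and both ends of a healthy colon, with Ly6G alongside. The protein evidence is limited and comes from frozen sections, so confirm the pattern for your paraffin blocks and each clone.
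3. Specify one sampling distance from the anus for all animals.
4. Have the software classify epithelium before anything else, then count cells with the neutrophil marker among those left. Review a subset for lobed or ring-shaped nuclei.
5. Require manual scoring within the epithelium and crypt abscesses, where signals from neighbours merge.
6. Calculate one value per mouse by dividing total neutrophils by the total length of muscularis mucosae examined. Area is a poor denominator because oedema increases it.
7. Include healthy distal colon in each run, since this workflow has not been formally benchmarked. Expect almost no neutrophils, and revisit the classification if detections form continuous lines along the crypts or surface.

For old slides stained only for Ly6G, confine automated counts to the lamina propria and submucosa, and state that neutrophils within the epithelium were left out.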